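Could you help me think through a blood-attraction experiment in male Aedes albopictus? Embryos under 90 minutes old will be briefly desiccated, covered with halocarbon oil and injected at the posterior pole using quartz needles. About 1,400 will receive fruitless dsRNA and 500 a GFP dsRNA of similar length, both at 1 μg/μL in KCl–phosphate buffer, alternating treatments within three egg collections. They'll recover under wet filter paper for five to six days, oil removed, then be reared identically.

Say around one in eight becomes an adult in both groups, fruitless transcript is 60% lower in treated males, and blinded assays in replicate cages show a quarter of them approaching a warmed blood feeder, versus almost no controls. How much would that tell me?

My first thought is that this injection method comes from Drosophila embryos, and relies on a still-syncytial egg that tolerates puncture and on silencing that lasts until the gene is needed. Aedes eggs under 90 minutes old are syncytial and still soft enough to inject, and the moist recovery suits them. One in eight reaching adulthood is ordinary for this procedure.

Could concentrated RNA be killing embryos regardless of sequence and leaving odd survivors? To explain the behaviour, it would have to select or damage the fruitless group differently. But the GFP group receives the same concentration, a similar length and the same buffer, alternated within collections, and survives equally well. Any general toxicity is shared, and the control survivors almost never approach the feeder. I can dismiss that as the cause.

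Persistence would worry me more in advance, because a single embryonic dose is diluted through larval growth. Here, though, the transcript has been measured and is 60% lower in the treated males. Provided those are adults of about the assay age, that answers the concern. A partial, uneven knockdown also fits only some males responding.

The GFP control cannot exclude silencing of another gene by this particular sequence. That would require an accidental target that happens to produce host attraction, which is much less likely than an effect of fruitless, a known regulator of sex-specific behaviour whose transcript has demonstrably fallen.

I would take this as good evidence that fruitless helps suppress attraction to a blood feeder in males. You would have roughly 90 treated and 30 control males, so about 22 responders against almost none is a convincing contrast, though its size would be imprecise. It would not show that males bite or ingest blood, whether heat or odour draws them, or at which stage the gene acts. A second, non-overlapping dsRNA would be the most useful confirmation.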